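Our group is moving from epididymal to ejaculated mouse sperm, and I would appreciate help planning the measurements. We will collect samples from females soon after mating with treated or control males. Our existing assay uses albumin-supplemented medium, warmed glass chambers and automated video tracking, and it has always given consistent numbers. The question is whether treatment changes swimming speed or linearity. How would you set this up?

Change the chamber surface first. Albumin keeps most epididymal sperm off glass, but expect well over half of a fresh ejaculate to catch by the head. These cells continue beating and lower the average straight-line velocity and linearity, so a treatment effect on adhesion can pass for an effect on swimming. Neither waiting nor simply discarding them gives a representative sample.

1. Coat both warm, clean glass faces by dipping in molten 0.5–1% aqueous agarose, draining and drying.
2. Mount them facing inward, about 100 µm apart. Wet the films with medium at 37°C and remove the excess.
3. Validate this provisional coating against bare glass using a split fresh ejaculate. Your epididymal preparations barely stick, so they cannot test it.
4. Classify motile cells on video as free, sometimes attached or always attached. Aim for no more than about one in ten attached, with tail activity preserved. If you miss that, inspect the coverage or switch to poly-HEMA.
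5. Record promptly, on a fixed schedule after mating and collection.
6. Analyze unattached tracks and give the attached proportion per male. Where groups differ in that proportion, repeat the comparison with all tracks.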